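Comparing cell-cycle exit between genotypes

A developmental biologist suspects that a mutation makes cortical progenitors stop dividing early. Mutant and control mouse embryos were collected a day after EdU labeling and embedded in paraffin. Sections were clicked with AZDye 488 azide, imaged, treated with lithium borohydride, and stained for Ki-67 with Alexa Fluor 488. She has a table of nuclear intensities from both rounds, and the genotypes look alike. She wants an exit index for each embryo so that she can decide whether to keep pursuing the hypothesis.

An image taken in the EdU channel after this click contains EdU fluorescence as well as any newer stain. Clicked AZDye 488 withstands repeated borohydride treatment in paraffin sections, although Alexa Fluor 488 on antibodies bleaches readily.

The exit index is (EdU-positive, Ki-67-negative nuclei) / (all EdU-positive nuclei). Carryover makes precisely the cells in that numerator look Ki-67-positive. Both genotypes are pushed toward zero, and a real difference can vanish. Unless controls show that the EdU signal was removed, the existing table supports neither continued cycling nor exit. Good staining in EdU-negative nuclei shows only that the antibody works.

The decision therefore needs a new measurement.

1. Take adjacent sections and assign Ki-67 to a well-separated channel, such as far red. This is the change that matters most.
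2. If Ki-67 must be green, stain and image it before clicking. Bleach with 1 mg/mL lithium borohydride for 15 minutes and verify that it is gone. EdU detection is not noticeably impaired by this treatment.
3. Click for 30 minutes in PBS containing 0.2 µM picolyl azide dye, 0.8 mM copper sulfate and 1 mg/mL ascorbic acid. Add no green marker afterward.
4. Following any bleach, image before restaining, using the coming round's settings. With matched exposures, the residual fraction is (post-bleach intensity − background) / (pre-bleach intensity − background).
5. Carry a neighboring section through without the Ki-67 antibody. The share of its EdU-positive nuclei exceeding the Ki-67 threshold estimates the false-positive rate.
6. Register on a persistent DNA stain such as DyeCycle Violet, calculate the index per embryo, and compare genotypes under the same labeling interval and staining conditions.

No standard correction factor can rescue the old table. The persistence has been described only qualitatively, so its size in a given preparation must be measured as in step 4.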